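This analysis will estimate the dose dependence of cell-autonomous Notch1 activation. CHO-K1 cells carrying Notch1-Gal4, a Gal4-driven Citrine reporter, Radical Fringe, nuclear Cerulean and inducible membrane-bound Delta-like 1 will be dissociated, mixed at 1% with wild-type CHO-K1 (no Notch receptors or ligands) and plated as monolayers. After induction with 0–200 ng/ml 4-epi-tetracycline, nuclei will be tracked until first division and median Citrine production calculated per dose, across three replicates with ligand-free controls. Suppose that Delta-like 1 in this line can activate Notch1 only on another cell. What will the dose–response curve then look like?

Let's ask where a reporter cell could meet ligand. Its own Delta-like 1 cannot activate it, by our assumption, and the wild-type cells have none. Radical Fringe changes sensitivity to ligand but supplies no signal itself. That leaves another engineered cell.

Could chance contacts produce a false dose response? With roughly six neighbours, each having a 1% chance of being engineered, about 6% of tracked cells will touch one. Those cells may light up on induction, but we are taking the median, which barely moves until responders approach half the population. Migration and leftover clumps would have to raise contact several-fold, which is unlikely after proper dissociation and mixing.

Sisters would be a bigger concern, because division gives almost every cell a ligand-bearing neighbour. However, we stop tracking at the first division, and we induce ligand only after dilution, so neither sister contact nor earlier crowding should contribute much.

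We should therefore see an essentially flat curve, with median Citrine production near the ligand-free control from 0 to 200 ng/ml. A few bright cells may appear at inducing doses, but they will not create an appreciable rise or hump in the median.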